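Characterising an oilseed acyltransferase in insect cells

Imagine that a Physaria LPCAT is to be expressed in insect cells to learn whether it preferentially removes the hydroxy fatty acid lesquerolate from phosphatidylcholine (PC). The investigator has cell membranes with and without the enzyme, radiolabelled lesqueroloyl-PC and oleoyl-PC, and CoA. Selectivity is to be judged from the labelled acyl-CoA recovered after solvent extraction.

Acyl-CoA can be a misleading measure. With Arabidopsis LPCAT2 in yeast microsomes, released ricinoleate appears almost entirely as chloroform-soluble free acid, even with an acyl-CoA trap, making the preferred group seem scarcely used. Whether another host and fatty acid behave similarly needs checking.

Assay the two labelled PCs as an equimolar mixture and count both extraction phases. After subtracting the enzyme-free control, calculate the lesquerolate-to-oleate ratio in acyl-CoA alone and in acyl-CoA plus free acid. If the ratios agree, acyl-CoA suffices. If they clearly differ, adopt the sum.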